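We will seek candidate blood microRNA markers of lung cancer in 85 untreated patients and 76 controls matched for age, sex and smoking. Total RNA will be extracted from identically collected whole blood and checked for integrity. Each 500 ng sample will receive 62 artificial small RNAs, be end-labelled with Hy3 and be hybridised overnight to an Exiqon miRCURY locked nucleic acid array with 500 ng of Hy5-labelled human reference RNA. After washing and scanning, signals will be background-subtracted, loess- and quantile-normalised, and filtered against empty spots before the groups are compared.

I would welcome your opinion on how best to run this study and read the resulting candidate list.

The first consideration is whether the measurement could manufacture a group difference. End-labelling efficiency varies with microRNA sequence and structure, probes differ in affinity, and Hy5 is vulnerable to ozone once slides dry. However, each microRNA is compared with itself across samples, always in Hy3 and against the same reference, so fixed dye and sequence biases largely cancel. To create false candidates, fading or labelling failure would have to track disease status, which is unlikely with mixed batches and one reference lot. The 62 artificial RNAs will expose poor labelling or hybridisation, although they cannot check the preceding extraction. Some compression of fold changes is likely, but their direction should generally survive.

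Normalisation could mislead if much of the profile shifted in one direction in patients. Whole blood is dominated by a few red-cell microRNAs, such as miR-451a, whose spots may saturate, but a few saturated probes should not distort the rest. Comparing raw distributions and spike-in behaviour between groups will show whether a broad shift needs attention.

Cell composition matters more for interpretation. Extraction lyses all the blood cells, whose RNA greatly outweighs anything released by a tumour. Anaemia, neutrophilia, lymphopenia and raised platelets are common enough in lung cancer to produce modest microRNA differences. These would be real differences, but might add little to a routine blood count.

The design is sound for finding candidates and can proceed, using an extraction that retains small RNAs and recording differential blood counts where possible. Candidates should be well above background, unsaturated, and ranked by effect size and false discovery rate, with and without adjustment for cell counts. The leading ones should be confirmed by RT-qPCR, then tested in an independent cohort that includes benign lung disease. The list is best read as whole-blood changes associated with lung cancer, most probably reflecting the host's response.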